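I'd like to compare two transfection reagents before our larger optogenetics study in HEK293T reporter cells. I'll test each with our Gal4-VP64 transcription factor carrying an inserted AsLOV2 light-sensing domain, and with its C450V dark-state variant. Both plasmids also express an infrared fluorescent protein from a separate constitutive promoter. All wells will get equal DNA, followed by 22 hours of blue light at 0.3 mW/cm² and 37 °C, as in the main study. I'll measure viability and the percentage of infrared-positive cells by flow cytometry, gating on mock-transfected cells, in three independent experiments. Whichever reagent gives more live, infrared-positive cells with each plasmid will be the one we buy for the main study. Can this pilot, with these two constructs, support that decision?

The decision requires a count of live, transfected cells that reflects each reagent's performance under the conditions of the main study. A fluorescent marker provides this when its signal is independent of the construct's activity, distinguishable from background and undisturbed by the treatment.

Independence comes first. The light-responsive factor and its C450V variant should drive the reporter differently, so reporter output would mix delivery with switching. The infrared protein, however, has its own constitutive promoter. Strong VP64 activity could burden cells or compete for transcriptional machinery, but the reagents are compared within each plasmid, and any such burden will also be present in the main study.

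The illumination is next. An intensity of 0.3 mW/cm² for 22 hours delivers about 24 J/cm², enough that photochemistry in the medium could stress cells. The variant is not necessarily inert either, because it still binds flavin and absorbs blue light despite being unable to form the cysteine adduct. Either effect could interact with reagent toxicity. That would matter if the aim were to explain cell death, but the aim is to choose the reagent that leaves more usable cells under this very exposure. Such losses properly belong in the result.

Detection is the third requirement. Infrared proteins generally depend on biliverdin, so dim cells may be missed, but the same cells and culture conditions supply the chromophore for both reagents. They absorb blue light comparatively weakly, making substantial bleaching at this intensity unlikely. Around a day is normally sufficient for expression in HEK293T cells, and mock-transfected cells define the background. Any spillover from an induced reporter would arise in cells that had received the plasmid, so it would not create a false transfected population.

Finally, equal DNA need not be the optimum for each reagent, but it tests them at a defined working dose. Measuring viability alongside positivity guards against selecting an efficient but toxic reagent. Three independent experiments can reveal a large, consistent advantage, while a difference too small to resolve would have little bearing on the purchase.

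None of these effects undermines the comparison being made. The pilot, with these two constructs, can support the choice of reagent and should proceed as planned.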